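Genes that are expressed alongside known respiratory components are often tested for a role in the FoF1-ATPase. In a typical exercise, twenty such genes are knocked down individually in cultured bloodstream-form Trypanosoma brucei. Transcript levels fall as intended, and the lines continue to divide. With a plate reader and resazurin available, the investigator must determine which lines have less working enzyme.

Challenge the enzyme's ATP supply with carboxyatractyloside, an inhibitor of the ADP/ATP carrier. Spare capacity hides partial ATPase loss, and oligomycin may reveal only a twofold sensitivity change where carrier inhibition reveals tenfold or more. After about four days of induction, fit paired dose-response curves extending to millimolar concentrations and calculate EC50(uninduced)/EC50(induced). Flag ratios beyond parental variation. Evidence is limited, so first test both drugs on a known subunit knockdown. Confirm hits with blue native and carrier immunoblots, because supply defects could also sensitize cells.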